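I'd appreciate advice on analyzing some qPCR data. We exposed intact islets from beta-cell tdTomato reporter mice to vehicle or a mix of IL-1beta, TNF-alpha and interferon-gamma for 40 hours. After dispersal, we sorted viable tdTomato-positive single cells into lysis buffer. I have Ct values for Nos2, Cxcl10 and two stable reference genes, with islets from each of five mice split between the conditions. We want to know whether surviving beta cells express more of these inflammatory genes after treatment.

These cytokines kill non-beta cells as well as beta cells, so a signal from whole-islet lysate cannot be assigned to beta cells on mechanism alone. Your RNA, however, came from sorted living beta cells, and your question concerns those survivors. The standard analysis therefore applies. Subtract the mean reference Ct from each target Ct, then subtract each mouse's vehicle value from its treated value to obtain ΔΔCt. With amplification efficiencies near 100%, report fold change as 2^(−ΔΔCt). Run paired tests on the ΔCt values, using mice as replicates.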